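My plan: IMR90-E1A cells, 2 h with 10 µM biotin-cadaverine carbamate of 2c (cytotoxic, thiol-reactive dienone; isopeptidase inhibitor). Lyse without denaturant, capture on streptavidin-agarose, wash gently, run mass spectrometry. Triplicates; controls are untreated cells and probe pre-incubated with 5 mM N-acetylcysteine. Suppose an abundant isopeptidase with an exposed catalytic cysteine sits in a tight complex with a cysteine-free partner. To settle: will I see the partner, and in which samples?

The probe must first enter cells and escape serum thiols and glutathione. Biotin and its linker could reduce uptake or toxicity, but the reactive dienone remains intact, and capture does not require killing. Labelling even a small fraction of an abundant enzyme should suffice, so uptake would have to fall drastically to erase the signal at 10 µM.

The adduct must then survive lysis and washing. Thiol additions to dienones can reverse, releasing some enzyme into the washes, but prompt, cold handling should retain enough. The partner cannot form a cysteine adduct, yet nothing in native lysis or gentle washing should separate a tight complex. It travels onto the beads with the enzyme and yields peptides that need no cysteine for identification.

In the competition control, N-acetylcysteine is in 500-fold excess and should sequester most probe, although reversal could allow some residual labelling.

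The partner should therefore appear alongside the isopeptidase in the active-probe samples, be absent or at bead background in untreated samples, and be strongly reduced with N-acetylcysteine. It will look like a direct target despite never reacting. A parallel capture with denaturing washes should distinguish them by removing the partner while retaining the enzyme, provided the adduct survives.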